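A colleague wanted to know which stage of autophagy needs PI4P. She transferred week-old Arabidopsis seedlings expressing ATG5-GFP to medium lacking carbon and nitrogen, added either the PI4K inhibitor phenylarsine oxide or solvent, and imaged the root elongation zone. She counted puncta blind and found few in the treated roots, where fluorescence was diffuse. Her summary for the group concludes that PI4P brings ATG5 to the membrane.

The counting is sound, but it cannot support that conclusion. ATG5 can lose its puncta while accumulating on membranes, since structures that fail to expand may each hold too few molecules to be seen.

The missing experiment is a fractionation of roots from the same line, at the same dose and time, alongside fed and solvent controls. She should clear a cold, detergent-free sucrose homogenate, reserve an input sample, and collect membranes at 137,000 × g for 20 minutes. All fractions need probing for ATG12–ATG5, ATG18, the membrane marker PIP2;7 and soluble UGPase. Relative association is the pellet's target/PIP2;7 ratio with drug divided by that with solvent. She also needs an independent ATG8–PE measurement at around 30 minutes, using a urea gel and an atg5 null control.

Values well below one with stable inputs would favor defective recruitment or retention. Values around or above one with reduced ATG8–PE would put the likely block after binding, at or before lipidation.

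A pellet does not prove phagophore localization. This inhibitor also has other targets, so she should verify viability and PI4P depletion and seek genetic confirmation.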